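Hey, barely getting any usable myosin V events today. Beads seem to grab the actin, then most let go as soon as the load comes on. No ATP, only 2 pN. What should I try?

My best bet is that most of those grabs aren't real rigor bonds, because the myosin is inactive or too sparse and you're seeing weak sticking. Without ATP, healthy myosin V should usually hold 2 pN for seconds or longer.

First, try about 30 contacts with blocked beads carrying no myosin. Similar grabbing points to the first cause below, while little or none points to the others.

1. The beads have too few working heads. Coat fresh ones from a new aliquot, block with about 1 mg/mL BSA, and use fresh DTT and your usual free calmodulin. If the stock glides actin poorly, remove dead heads by ultracentrifuging it with F-actin and 1 to 2 mM MgATP. Keep the supernatant and wash out the ATP after coating.

2. An anchor is failing. Watch the fluorescent actin as you pull. If it lifts or comes away, remake its attachment with fresh streptavidin or NEM-myosin, whichever you use. If it stays put but each bead stops binding after a few pulls, you may be stripping off the myosin, so replace the capture reagent.

3. ATP has carried over from the actin or myosin stock. Even 1 µM releases a head in about a second. Wash with ten chamber volumes of fresh buffer and add about 1 U/mL apyrase for ten minutes. Longer attachments afterwards point to nucleotide contamination.

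4. The load is higher than you think. Recalibrate with today's beads, zero the force on an unbound bead, and check the raw trace for feedback overshoot. Try applying the load over 50 to 100 ms.

If nothing helps, test the beads unloaded in 1 mM ATP, assuming your construct is a processive dimer. Normal runs send you back to the anchors and loading, while no runs call for another myosin prep and fresh actin. Avoid simply adding more myosin, since multiple attachments can hide the fault.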